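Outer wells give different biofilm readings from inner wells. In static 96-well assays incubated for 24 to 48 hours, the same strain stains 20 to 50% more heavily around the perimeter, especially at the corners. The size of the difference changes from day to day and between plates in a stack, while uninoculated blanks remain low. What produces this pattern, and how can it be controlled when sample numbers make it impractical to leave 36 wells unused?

The likeliest cause is evaporation, with uneven warming adding to it. Outer wells lose water fastest, concentrating salts and nutrients, and they reach incubator temperature first. Both effects vary with humidity and stack position. Low blanks argue against simple staining background.

You can usually keep all 96 wells. Prewarm the medium, use 200 µl per well, and incubate lidded plates in a single layer inside a prewarmed box lined with wet towels, away from the fan and door. Fill the spaces between wells with sterile water if the design allows. If that falls short, try moated plates or a breathable seal under the lid, rechecking your controls because seals can alter oxygen supply.

Test this with one strain in every well, comparing your current setup with the humidified one. Weigh the plates before and after incubation, and measure a few corner and centre volumes. If volumes even out but the staining pattern persists, suspect temperature or aeration. Reading the plate again rotated 180 degrees helps reveal uneven reader response.

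Then spread each strain's replicates across edge and inner positions, changing the layout on each of three days, with a reference strain in both zones. Include plate and position in the analysis, since a fixed correction factor won't follow an effect that changes daily.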